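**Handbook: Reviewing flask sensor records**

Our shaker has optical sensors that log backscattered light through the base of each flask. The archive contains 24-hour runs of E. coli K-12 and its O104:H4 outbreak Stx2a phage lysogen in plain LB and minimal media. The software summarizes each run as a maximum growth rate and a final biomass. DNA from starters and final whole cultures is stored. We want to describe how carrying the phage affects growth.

Backscatter comes mainly from intact cells, so the final signal reflects what grew minus what lysed. In LB, this lysogen can keep pace with its parent, peak near the onset of stationary phase, then drop to roughly 10-30% of the parent's final OD. Induction without any added inducer is the likely cause. The software's two numbers hide that history and make it look like poor nutrient use.

1. Confirm which phage is present. The expectation covers the outbreak phage and close relatives, whereas uninduced 933W lysogens may release no detectable phage.
2. Export the entire trace and convert it with an OD calibration. Report doubling time, peak, final value and fractional loss, 1 − final/peak. This matters most, because it distinguishes a collapse from a low plateau.
3. Take timing and depth from a pilot on this shaker, with uninduced phage release measured alongside. The evidence is limited, the trigger is unknown, and different aeration may change the outcome. Titers alone cannot show a density loss.
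4. For every medium, run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. A pellet would miss released phage. Calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt).
5. Read trace and ratio together. A falling signal with a large copy increase, potentially thousands of times in LB, supports induction. Treat the ratio as semi-quantitative.
6. Assess metabolism in the minimal media. Defects that do not track copy increases support a separate metabolic cost. If LB carryover gives two growth phases, fit the second, since the first reflects leftover nutrients.
7. Check survivors from the pilot by colony PCR to confirm that they retain the prophage. Viable counts across the decline add a test of cell death that does not depend on optics.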